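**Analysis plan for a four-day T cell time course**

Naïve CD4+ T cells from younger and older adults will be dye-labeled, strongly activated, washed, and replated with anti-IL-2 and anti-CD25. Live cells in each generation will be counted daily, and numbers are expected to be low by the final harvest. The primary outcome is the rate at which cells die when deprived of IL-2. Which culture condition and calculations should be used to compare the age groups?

Use the blockers alone, as planned. Cell loss under blockade is a problem when the goal is a late division estimate and too few cells remain to provide one. In that situation, adding 31.6 U/mL IL-2 with the antibodies improves survival without detectably extending division. Here the outcome is death under IL-2 deprivation, so rescuing cells would alter the very quantity being measured.

The study will proceed as follows.

1. Labeled cells from every donor will be activated for 42 hours with one anti-CD3/CD28 bead per cell and 100 U/mL IL-2. Each batch will include both age groups.

2. Beads will be removed and cells washed twice to clear the activation medium. An absolute live count by generation will establish the baseline.

3. Cells will be replated at equal density with 5 µg/mL MQ1-17H12 and 1 µg/mL basiliximab. Parallel plain-medium wells will show survival when the cells' own IL-2 remains available.

4. Replicate wells will be harvested daily for four days with a viability stain and counting beads. The same gating rules will apply to all donors.

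5. The live count in generation i will be divided by 2^i to give its cohort number, C_i. The sum, ΣC_i, will track survival without letting proliferation conceal losses.

6. Each day's sum will be expressed as a fraction of that donor's baseline. The decline over time will be summarized for each donor and compared between age groups, with the donor as the unit of analysis.

7. Mean division number, Σ(i × C_i)/ΣC_i, will be reported as a secondary description wherever the dye peaks remain readable.

Low late counts are part of the result and will not be grounds for excluding a donor. We will acquire as much of each late well as possible and base the primary comparison on the blockers-only survival curves.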